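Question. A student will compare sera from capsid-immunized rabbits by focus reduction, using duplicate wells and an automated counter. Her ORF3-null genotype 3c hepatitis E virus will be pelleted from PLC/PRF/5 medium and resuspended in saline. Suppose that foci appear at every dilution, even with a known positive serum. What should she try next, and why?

Model answer. The design assumes, without testing, that the target lies open to a reagent added from outside. Enclosed material can seem resistant merely because it is never contacted. Some coarse cellulose powders, for example, partly survive acid treatment, probably because their packing slows the acid's entry.

Here a membrane separates antibody from capsid, so successful immunizations would be scored as failures. Despite lacking ORF3, virus leaves PLC/PRF/5 cells quasi-enveloped and in nearly wild-type quantities. Pelleting does not uncover it.

She should therefore strip it like wild type, incubating clarified supernatant in 1% sodium deoxycholate for 2 hours at 37°C and recovering the virus by 50 kDa ultrafiltration. After retitrating, she should repeat the assay beside mock-treated virus. The positive serum should neutralize only the treated stock, and a negative serum neither.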